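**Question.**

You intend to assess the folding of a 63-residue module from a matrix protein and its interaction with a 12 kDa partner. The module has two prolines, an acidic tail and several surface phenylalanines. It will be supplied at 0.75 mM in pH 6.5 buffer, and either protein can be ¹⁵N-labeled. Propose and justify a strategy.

**Model answer.** The sample combines high concentration with exposed hydrophobic groups. Such materials can withdraw into clusters, so the measured response falls even as the amount rises. A plant extract, for example, may damage cell membranes when dilute but seem benign when concentrated, possibly because the harmful components drop out of solution.

Here the response is the dispersed HSQC signal from the module's core. Linewidths of rigid residues grow roughly with particle mass, so aggregation would remove those peaks while leaving the tail visible. Folding would be underestimated, prompting needless redesign.

I would record an HSQC and count against the expected 60 backbone peaks. Because a folded but aggregated module can give mainly random-coil shifts, I would repeat any such spectrum at about 20 μM, with longer acquisition and CHAPS increments up to about 10 mM. Recovery of many dispersed peaks would favor folding; a nearly complete, sharp set that stayed clustered would favor disorder.

A negative binding result in CHAPS would be inconclusive, as detergent may hamper the interaction. I would therefore also monitor intensities and shifts of the labeled partner without detergent, adding unlabeled module in slight excess.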